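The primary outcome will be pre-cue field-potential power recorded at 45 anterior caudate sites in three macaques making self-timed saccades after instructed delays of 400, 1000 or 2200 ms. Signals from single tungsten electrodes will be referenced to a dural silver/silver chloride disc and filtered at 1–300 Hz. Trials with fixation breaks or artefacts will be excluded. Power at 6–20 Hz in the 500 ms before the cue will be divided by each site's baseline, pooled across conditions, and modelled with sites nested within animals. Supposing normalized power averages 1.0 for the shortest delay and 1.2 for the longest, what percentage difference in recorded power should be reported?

A tungsten electrode referenced to a dural disc records the voltage difference between the two, which includes local activity and signals conducted from more distant tissue. Some of the 6–20 Hz power could therefore arise in cortex or thalamus. This would matter for a claim about where the rhythm is generated, but the outcome here is power recorded at caudate sites, and conducted signals are part of that quantity. Their presence does not alter the percentage to be reported.

Because each site's baseline is pooled across conditions, the shortest and longest delays share a denominator, and normalization preserves their ratio at that site. The values are already in units of power, so no squaring is needed, and the difference is (1.2 − 1.0)/1.0, or 0.20.

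We will report that normalized pre-cue 6–20 Hz power recorded in the anterior caudate was 20% higher for the 2200 ms delay than for the 400 ms delay, with a confidence interval from the model of sites nested within animals.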